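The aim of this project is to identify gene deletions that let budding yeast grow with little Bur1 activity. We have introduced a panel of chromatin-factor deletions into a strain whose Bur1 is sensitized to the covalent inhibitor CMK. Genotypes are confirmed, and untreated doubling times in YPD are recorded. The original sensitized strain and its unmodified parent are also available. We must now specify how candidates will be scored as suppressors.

The primary outcome will be colony formation from dilute spots on CMK agar. After a single dose in liquid, Bur1 activity can start returning within about one cell cycle. Even the starting strain could then appear resistant, leaving little contrast with true suppressors. Agar can maintain the growth block for days, probably because a few cells draw on a large drug reservoir, although that explanation is unproven.

1. We will add 10 mM CMK in DMSO to cooled YPD agar at 1:1,000, for a final 10 µM. Control plates will contain 0.1% DMSO.
2. We will adjust cultures to equal density and spot threefold dilutions far enough to resolve individual colonies. Every plate will include the original sensitized strain and the unmodified parent.
3. Plates will be held at 30°C and photographed daily until controls form distinct colonies, usually after two to three days.
4. A run will count only if the parent grows equally on both media and the original sensitized strain grows on DMSO but little or not at all on CMK. Ambiguous runs will prompt a titration in agar.
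5. We will record colony size and the last dilution showing growth, relative to each strain's own DMSO spots. Candidates must retain more growth than the original sensitized strain.
6. To check that Bur1 is still inhibited in each candidate, we will give log-phase cultures 20 µM CMK and immunoblot Rpb1 linker phosphorylation before treatment and at 15 minutes. This site is more specific for Bur1 than serine 2 of the C-terminal repeats.
7. For longer liquid follow-ups, we will try redosing every 20–30 minutes, treat the parent identically, and verify inhibition by immunoblot.

Support for redosing is qualitative, and outcomes elsewhere have been mixed. We will therefore compare broth and agar with our control strains and sample phosphorylation through 90 minutes before scoring the panel.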